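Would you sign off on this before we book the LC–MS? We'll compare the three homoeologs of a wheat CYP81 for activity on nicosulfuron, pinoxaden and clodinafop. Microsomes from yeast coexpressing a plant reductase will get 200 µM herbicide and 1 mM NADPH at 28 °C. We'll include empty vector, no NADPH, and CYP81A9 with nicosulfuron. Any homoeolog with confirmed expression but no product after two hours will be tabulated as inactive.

You are applying one scoring rule to three reactions, having arranged to prove that only one is detectable. Sensitivity belongs to a method and a substrate together. Where the pairing is untried, silence may come from the method, however much enzyme is in the tube.

CYP81A9 secures your nicosulfuron column, but says nothing for the other two. Wheat CYP81s can leave no detectable pinoxaden or clodinafop product in microsomes and still oxidize small amounts of both in whole cells. Longer contact might be responsible, but that is conjecture, so don't assume that two hours closes the gap. Your table could show a narrower substrate range than these enzymes have.

Book time for a second set of samples. For each pinoxaden or clodinafop negative, incubate an induced culture with that herbicide for 24 hours, run empty-vector yeast in parallel, and compare the supernatants. Do this regardless of the expression result. Add a known oxidizer of each herbicide to both formats, and where you lack one, write "not detected, assay unvalidated" in place of "inactive".

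Leave nicosulfuron in microsomes with NADPH, exactly as planned. Its risk runs the other way, so moving the entire panel into cultures could lose activity that your present assay would find.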